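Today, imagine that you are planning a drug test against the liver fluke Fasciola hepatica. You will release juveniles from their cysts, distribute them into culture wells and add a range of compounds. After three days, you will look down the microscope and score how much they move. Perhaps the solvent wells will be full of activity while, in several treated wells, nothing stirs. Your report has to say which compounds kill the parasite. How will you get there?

You will want to count the still ones as dead. But in cultured, newly excysted juveniles of the Italian strain, niclosamide, its ethanolamine salt and MMV665807 stop all movement, and most of those flukes still stain alive after three days. Their membranes are intact and their enzymes are working. Your count would greatly overstate killing.

Nor can you infer killing from potency. Triclabendazole needs a far higher concentration to halve movement, yet at 40 µM it kills essentially all juveniles of that strain within 72 hours.

We can't assume that other strains behave alike, so you ask your own flukes, in five steps.

First, set up solvent-only wells and a killed control. For the killed control, begin by trying that triclabendazole treatment on a susceptible strain.

Second, as soon as you finish the last movement reading, wash those same flukes three times with phosphate-buffered saline at 37°C.

Third, add fluorescein diacetate to 0.5 µg/mL and propidium iodide to 4 µg/mL, in 60 µL per well. Active enzymes turn the first dye green. The second enters cells with damaged membranes and stains them red.

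Fourth, incubate for 20 minutes at 37°C in the dark, and image both colours.

Fifth, count green-only animals as viable and red-only animals as dead. Keep a separate list of those you cannot call.

Now look at your controls before anything else. You need green in the solvent wells and red in the killed wells. If you don't get that, or the colours are unclear, fix the stain before estimating survival. Once it works, a motionless green fluke is immobilised but viable at that moment, and a compound gets credit for deaths only when they exceed the solvent control across replicate wells.

And if movement is all you have when the report is due? Write "motility inhibition", and enter survival as "not determined".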